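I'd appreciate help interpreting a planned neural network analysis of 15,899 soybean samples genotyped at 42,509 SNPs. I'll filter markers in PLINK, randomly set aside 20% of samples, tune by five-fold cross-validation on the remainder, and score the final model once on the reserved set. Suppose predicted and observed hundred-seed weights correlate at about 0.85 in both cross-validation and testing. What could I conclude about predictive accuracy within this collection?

Random holdout testing assumes that the reserved samples represent the material to be predicted. One concern is that a single split could produce different seed-weight distributions by chance. Here, however, about 3,180 samples are reserved, so their mean should differ from the training mean by only about 0.02 standard deviations. The sampling error on a correlation of 0.85 is roughly 0.005, perhaps somewhat more for a skewed trait. That is far too small to alter the interpretation, and agreement with cross-validation is further reassurance.

The method is also usually framed for independent individuals, whereas soybean is a selfing crop whose collections contain strong population structure, close relatives and near-duplicates. These will fall on both sides of the split, helping cross-validation and testing alike. That would matter for a claim about unrelated germplasm, but relatedness is a legitimate source of information within this collection. Duplicates alone are also unlikely to explain the result. As a rough illustration, if a quarter of test samples had duplicates and were predicted at 0.95, the remainder would still be predicted at a little over 0.8, assuming similar variances. Hundred-seed weight is highly heritable, so such performance is plausible.

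The supported conclusion is that the model predicts hundred-seed weight well for unseen samples drawn from this collection, with a correlation near 0.85, corresponding to about 72% of observed variance after linear calibration. That figure includes differences among subpopulations and help from relatives, so it does not establish the same accuracy within a breeding family, in unrelated material or in new environments.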